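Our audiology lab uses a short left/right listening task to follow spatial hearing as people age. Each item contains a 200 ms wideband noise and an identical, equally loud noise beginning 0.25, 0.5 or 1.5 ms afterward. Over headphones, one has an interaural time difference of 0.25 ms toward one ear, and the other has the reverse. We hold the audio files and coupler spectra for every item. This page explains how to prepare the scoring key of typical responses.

1. Judge each item from its entire spectrum. A key based on the louder ear at 500–750 Hz would mark typical listeners wrong on the 0.5 ms item, where a local notch weakens the very side they usually choose.

2. Calculate the interference pattern to verify the coupler spectra. The ear on the first sound's side has gain 2|cos(πf(D+T))|, and the other has 2|cos(πf(D−T))|. Here f is frequency, D is delay, and T is the interaural time difference.

3. Key the 0.25 ms item to the second sound, because all its level differences point that way. Key the others to the first sound, because their level differences swap direction across frequency and seem largely to cancel.

4. Model the remaining timing cue, which average phase conceals. Split each ear's mixture into gammatone bands from 0.2 to 1.5 kHz, obtain Hilbert envelopes and phases, and compute momentary time differences as interaural phase difference over 2πf.

5. Favor rising envelopes, since that is when timing tends to indicate the first sound. For each ear and band, subtract the overlap mean from the envelope slope and divide by the slope's overlap standard deviation to get z. Weight each sample by the product of both ears' values of 1/(1+exp(−z)).

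6. Pool weighted histograms over the full duration, all bands and about 100 noise samples. Look for shift and skew toward the first sound. To exclude artifacts, verify that the unweighted overlap centers near zero and that independent noises show no shift from weighting.

7. Try the key on young adults with normal hearing, subtracting their responses to independent-noise versions to estimate what the overlap adds. The supporting evidence is limited, the weighting is only a plausible mechanism, and the shortest delays bracket a reversal. Do not interpret departures as impairment without your own norms.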